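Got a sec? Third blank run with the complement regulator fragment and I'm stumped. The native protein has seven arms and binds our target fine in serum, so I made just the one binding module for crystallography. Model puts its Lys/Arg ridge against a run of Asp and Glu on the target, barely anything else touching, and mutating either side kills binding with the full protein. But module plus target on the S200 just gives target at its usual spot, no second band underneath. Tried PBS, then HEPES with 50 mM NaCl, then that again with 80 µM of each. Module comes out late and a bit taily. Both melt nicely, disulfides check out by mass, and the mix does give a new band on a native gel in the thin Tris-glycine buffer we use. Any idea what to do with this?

Probably still too much salt. Seven arms give avidity, whereas one charged contact is easily screened, which fits your native gel. Even 10 mM NaCl can be too much, though the limit varies.

Dialyse both into 20 mM HEPES pH 7.2, 5 mM NaCl, mix with twofold excess module, check for precipitate, and run in that buffer. Free module may stick completely (high salt recovers it), so judge by its band appearing in the target's fractions.

Set trays with that peak or the mixture, using target at about 10 mg/mL and a 1.5 to 2-fold molar excess of module. Favour low-salt PEG screens, and check washed crystals for both proteins.

Low salt encourages nonspecific binding, so titrate on the native gel with a ridge mutant, which should lose the band, and get a Kd by ITC or MST in the running buffer. If binding is too weak, add back the neighbouring domain or fuse module to target through a flexible linker.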